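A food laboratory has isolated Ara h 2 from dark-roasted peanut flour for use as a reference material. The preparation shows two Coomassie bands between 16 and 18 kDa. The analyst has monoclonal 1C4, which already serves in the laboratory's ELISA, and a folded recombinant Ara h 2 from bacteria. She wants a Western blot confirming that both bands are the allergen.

She should heat the sample at 95 °C for 10 minutes in SDS buffer containing a final 75 mM DTT, then load 2 µg. Without reduction, 1C4 can miss roasted-peanut Ara h 2 completely while still detecting the recombinant, so that control cannot validate the conditions. Neither the allergen's disulfides nor the working ELISA justifies omitting DTT. A reduced doublet on the blot at 16–18 kDa supports identity. The effect is unexplained and the evidence covers only this antibody and roasted material, so other combinations should be run both ways.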